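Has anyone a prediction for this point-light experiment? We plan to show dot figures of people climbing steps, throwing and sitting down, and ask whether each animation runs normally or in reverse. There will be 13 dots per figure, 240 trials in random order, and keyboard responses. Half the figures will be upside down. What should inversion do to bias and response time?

Your display can look wrong in two ways, and the one you aren't asking about is both easier to see and liable to change on any trial. In that arrangement, observers probably report some of the irrelevant wrongness as though it were the relevant kind. They may also lose time whenever it changes.

I would therefore suspect that upright figures will attract more "normal" answers and inverted figures slower ones, even if the perception of body movement contributes to neither difference. It would be easy to write that up as a built-in expectation about how bodies move.

With talking faces, interleaving orientations can produce just this pattern. Blocking seems largely to remove it, while leaving better sensitivity for upright faces. The extension to dot figures is untested, so check it. Run upright and inverted figures in separate blocks, switching at a break, with half your observers in each order and playback direction balanced and random within blocks. If you can, randomly allocate other observers to your mixed version, also with 240 trials. Differences caused by mixing should be smaller in the blocked group, which you can test as a design-by-orientation interaction.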